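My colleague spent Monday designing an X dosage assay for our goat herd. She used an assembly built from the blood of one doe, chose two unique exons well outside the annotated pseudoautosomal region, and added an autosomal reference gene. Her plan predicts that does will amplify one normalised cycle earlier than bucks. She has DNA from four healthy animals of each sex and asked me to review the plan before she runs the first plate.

Run the assay on the known does and bucks as planned, because that is the most useful test of these primers. The prediction is sound.

An X label becomes doubtful when the assembly comes from a male, whose Y sequence can be built into the X or an autosome and yield targets that females lack. This assembly came from a doe, so there was no Y to misplace. She has no need to screen read depth by sex for hidden Y blocks, and the ordinary procedure applies.

1. Search each primer pair against the genome to confirm a single expected product, and avoid known variants under the primers.
2. Run a dilution series for both targets and the reference. Look for similar efficiencies, roughly 90–110%, and a single melt peak in each sex.
3. Load equal amounts of DNA from all eight goats in triplicate, with no-template controls.
4. For each animal and target, calculate ΔCt = target Ct − reference Ct.
5. Calculate ΔΔCt = mean doe ΔCt − mean buck ΔCt. With near-ideal efficiency, the female:male copy ratio is 2 raised to the power of −ΔΔCt.
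6. Compare the answer with the expectation. An X-specific target should give a ΔΔCt near −1 and a ratio near two, whereas a pseudoautosomal target would give a ratio near one.
7. Plot the individual animals. A one-cycle difference is small, so the sexes should separate cleanly at both exons before she uses the assay on unknown samples.

If the two exons disagree, she should start with the usual causes, such as unequal efficiency, a variant at a primer site or amplification of a related sequence. Nothing in the design needs changing before the first plate.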